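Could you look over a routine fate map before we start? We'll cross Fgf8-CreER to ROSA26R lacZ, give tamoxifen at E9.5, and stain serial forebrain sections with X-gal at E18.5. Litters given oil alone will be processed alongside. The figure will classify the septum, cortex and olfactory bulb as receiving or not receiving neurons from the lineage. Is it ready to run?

Most people would ask about recombination without tamoxifen, but your oil controls will reveal that. My concern is the category "not receiving", which treats a missing mark as a missing cell. Any tag applied during a short window and read much later loses the cells that escaped tagging, along with those that no longer display it. Your single pulse sets the window and lacZ provides the display, so both could shrink the apparent territory.

Start with timing. Each pulse marks cells roughly 12 to 48 hours later, and in this lineage E9.5 can give far less cortical and bulb label than E8.5. Compare those days, and remove any neomycin cassette from the driver.

Even then, a ROSA26R blank isn't proof of absence. Most adult forebrain neurons stain with suitable drivers, yet qualitative evidence suggests that some Fgf8-lineage neurons go unstained at E18.5. Nobody knows why, and not every lab finds such gaps, so check your own material. Add a separate cross to Tau-lox-STOP-lox-mGFP-IRES-nLacZ, keeping ROSA26R for the progenitors that Tau misses. Match age, tamoxifen and section levels, and count a structure labeled only in the Tau cross as receiving neurons.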